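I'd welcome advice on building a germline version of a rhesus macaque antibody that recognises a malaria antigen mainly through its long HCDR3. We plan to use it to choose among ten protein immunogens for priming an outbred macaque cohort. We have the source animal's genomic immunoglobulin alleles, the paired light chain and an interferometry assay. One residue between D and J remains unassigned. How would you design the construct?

With macaques, the first fear is usually that an uncatalogued allele will be mistaken for a mutation, but having the animal's own alleles removes that. I'm more interested in the step from one animal to a cohort. When each individual builds a structure through its own random events, one individual's version can be reconstructed correctly and still be unusual.

Macaques, like people, trim gene ends and add nucleotides as they join D to J, so your cohort needn't share the source animal's residue. Retaining the mature one could favour binding and lead you to an immunogen that engages few of their naive cells. This is a suspicion in your system. The support comes from a single position in a human HIV antibody, where the effect probably involves an envelope glycan, and that explanation may not apply to your antigen.

To check, find the residue most common among the animals that you want to prime. Obtain deep heavy-chain repertoires from several unexposed macaques, ideally from the same colony. Revert the clearly templated residues, then search from your D motif to the J-encoded end of HCDR3, holding the spacing and leaving a wildcard at the unassigned site. Start with loops of your antibody's length, count each clonotype once per animal, and see whether the leader holds when any one animal is omitted. It may be neither the mature nor the D-encoded residue.

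If it differs from the mature one, express both versions, since comparing them should show whether the position affects binding. Choose your immunogen using the version with the most frequent residue, even if it is the weaker binder.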